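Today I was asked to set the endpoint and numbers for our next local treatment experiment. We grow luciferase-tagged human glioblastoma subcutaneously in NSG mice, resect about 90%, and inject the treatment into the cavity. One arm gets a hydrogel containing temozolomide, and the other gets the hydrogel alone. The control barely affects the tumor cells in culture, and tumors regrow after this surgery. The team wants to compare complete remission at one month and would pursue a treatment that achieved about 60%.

Is there any reason to expect the controls to be cured too? That happens in this surgical model when human T cells are injected locally. Unexpanded cells without a CAR can clear most small remnants, possibly through alloreactivity or sheer local numbers, and a CAR's contribution then has to be sought in the first eight days.

Our injections contain only gel and drug, however. No animal receives T cells, so that source of clearance is absent, and I expect control tumors to regrow. One-month remission has plenty of room to show a benefit and answers the team's question. I will keep it as primary.

Allowing 10% control remission against the hoped-for 60%, the usual approximation for 80% power at two-sided 5% significance gives 7.85 × (0.09 + 0.24)/0.25, or 11 mice per arm after rounding up. I will use Fisher's exact test, so I will check exact power and expect to add a few animals. I will randomize after postoperative imaging, have remission scored blind, and report the difference with its confidence interval.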